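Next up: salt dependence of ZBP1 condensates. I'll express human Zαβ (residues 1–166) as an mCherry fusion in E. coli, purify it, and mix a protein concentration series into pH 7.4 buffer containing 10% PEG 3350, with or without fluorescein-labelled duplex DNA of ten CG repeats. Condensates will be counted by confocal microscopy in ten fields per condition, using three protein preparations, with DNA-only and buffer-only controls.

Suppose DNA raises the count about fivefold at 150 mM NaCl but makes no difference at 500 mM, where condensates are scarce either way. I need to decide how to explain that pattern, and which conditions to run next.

One thing to consider is whether mCherry, at about 27 kDa against roughly 18 kDa for Zαβ, obstructs binding. These small domains fold independently and generally tolerate fusions, and an inactive protein would be hard to reconcile with a fivefold DNA response. The tag might shift the condensation threshold, but it is present at both salt concentrations and is unlikely to create your pattern.

Salt could also alter the DNA conformation, but unmodified CG repeats need roughly 2 to 3 M NaCl to adopt the Z form unaided. At either of your concentrations, that switch would depend on protein binding.

The likeliest explanation is that DNA promotes condensation through electrostatic contacts, which 500 mM NaCl screens. If protein-only counts also fall, salt is weakening protein self-association too. Scarce condensates do not by themselves show that DNA binding is abolished.

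Next, run your protein series at 150, 200, 250, 300 and 400 mM NaCl, with and without DNA, holding PEG and incubation time constant. Record the threshold concentration, condensed area and fluorescein enrichment. Raise salt on preformed condensates to test reversibility, and measure DNA binding by fluorescence anisotropy without PEG at 150 and 500 mM to separate weaker binding from weaker assembly.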